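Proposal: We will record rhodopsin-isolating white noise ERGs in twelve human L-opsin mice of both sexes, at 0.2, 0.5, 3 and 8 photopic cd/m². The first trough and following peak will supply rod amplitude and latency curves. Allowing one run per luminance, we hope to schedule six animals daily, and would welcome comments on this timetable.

Review: The timetable allows for measuring deflections, but not for establishing their identity. Wherever a response can reverse within a series, the first trough may be a different event at each end. Your upper two levels could therefore add spurious rod values, with no reference recordings to expose them.

From about 2.5 to 10 cd/m², this strain's rhodopsin response can mirror the L-opsin response, opposite in sign and nearly as large. Experience elsewhere is mixed, so allow time to verify it.

Budget five runs per level: two rhodopsin, two L-opsin at matched chromaticity, and one steady background. That makes twenty per mouse, so revise the daily total. Repeats matter especially near 3 cd/m², where reproducibility may collapse. Classify traces against noise, the dimmest rod response and the negated L-opsin response before picking peaks, and report inverted levels apart from the rod curves.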